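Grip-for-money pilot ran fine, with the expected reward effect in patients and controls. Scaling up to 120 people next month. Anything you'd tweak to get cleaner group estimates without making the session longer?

I'd keep the task largely as it is and spend the effort on offer placement and calibration.

Plot each pilot participant's acceptance by reward and force. Offers that nearly everyone accepts or rejects tell you little, so move some of those trials towards the middle, keeping a few extremes as anchors. Use the same offer set for both groups, in shuffled, balanced blocks so that fatigue isn't confused with reward. If the offers already span people's switching points, leave them alone.

Set force relative to the best of three maximal squeezes, with fixed posture, hand and scripted encouragement, since a half-hearted calibration makes every later trial easier. Let people feel each force level before choosing. If every accepted offer currently requires a squeeze, playing out a random quarter or so buys more choices in the same time, though you should try that on a few people first.

For the estimates, use a mixed-effects logistic model with participant intercepts and slopes for reward and force, and prespecify the group contrast. Plan to report it with and without people who accept every offer, naming one as primary. They can be more common among patients, inflating low-reward acceptance and hiding a high-reward deficit in the rest, even in a mixed model. This varies between samples, so count them by group, starting with your pilot.

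Match groups on age and sex, and interleave their appointments across testers and devices. Simulate power using the pilot's variability and the smallest difference you care about, because pilot effect sizes are noisy.

Save the raw force traces too, so you can separate unwillingness from failed attempts.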